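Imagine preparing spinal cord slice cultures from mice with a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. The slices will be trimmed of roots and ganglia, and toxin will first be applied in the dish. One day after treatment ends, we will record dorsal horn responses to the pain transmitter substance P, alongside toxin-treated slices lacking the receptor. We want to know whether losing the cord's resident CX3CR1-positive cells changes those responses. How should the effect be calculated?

Start with what can differ between the groups. Let C be the mean response of control slices and A the mean response of ablated slices. Both experience culture and toxin, so A − C estimates the effect of whichever cell losses can influence the recording.

In a living mouse, those losses can include dorsal root ganglion macrophages as well as microglia, even three weeks after tamoxifen. A pain test within two days of toxin then yields one difference with two possible sources. That is the reason for seeking a later day when ganglion counts have recovered.

Here the ganglia are removed before any toxin is given, and there is no skin in the dish. Neither tissue can contribute to A − C, so there is no peripheral recovery to wait for. The timing needs only to give good depletion within the slice, which Iba1 staining after recording can confirm.

Record on the planned day, average the slices from each mouse, and report 100 × (A − C)/C as the percentage change associated with losing the resident cells.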